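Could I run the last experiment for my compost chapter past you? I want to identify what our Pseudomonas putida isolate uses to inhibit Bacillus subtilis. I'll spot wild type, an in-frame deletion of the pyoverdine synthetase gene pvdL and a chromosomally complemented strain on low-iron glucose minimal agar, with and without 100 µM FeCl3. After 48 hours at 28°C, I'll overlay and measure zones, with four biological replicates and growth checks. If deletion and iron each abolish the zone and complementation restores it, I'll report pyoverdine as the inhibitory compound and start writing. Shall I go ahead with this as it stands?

Your medium deserves a look first, because P. putida oxidises glucose to gluconic acid, and acid alone can clear a Bacillus lawn. Iron limitation can encourage that secretion. However, a deletion strain that grows comparably should still acidify the agar, so losing its zone would argue against acid. Your growth checks also cover the chance that the mutant is simply too starved to inhibit anything.

The indicator matters a little. If it descends from laboratory strain 168, its defective sfp gene prevents bacillibactin production, making it an unusually weak competitor for iron. That would limit extrapolation to compost, but it would not change which substance caused the zone on your plates.

What I cannot dismiss is how much disappears with pvdL. Pyoverdine supplies the producer with iron, and in some pseudomonads its receptor also signals through sigma factors to switch on other secreted products. Your isolate could therefore make a separate inhibitor that depends on pyoverdine for its production. Deletion would remove that inhibitor, added iron would repress it through Fur, and complementation would restore it, all potentially with normal growth. Your three results would look identical under either explanation. They establish that pyoverdine synthesis is required, whereas your chapter would name the molecule that acts on Bacillus, and nothing in the design applies that molecule by itself.

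I think direct iron withholding by pyoverdine is considerably the likelier explanation, but identification is your stated aim, and the alternative is a real risk in an environmental isolate. Go ahead with the plates, and add one test before naming the compound. Purify pyoverdine from the wild type supernatant and spot it on the same agar at roughly the concentration found around colonies, beside an iron-loaded portion and the equivalent fraction from the deletion strain. If only the iron-free pyoverdine inhibits, report it as the inhibitor, acting through iron sequestration. You can draft the rest of the chapter while that runs.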